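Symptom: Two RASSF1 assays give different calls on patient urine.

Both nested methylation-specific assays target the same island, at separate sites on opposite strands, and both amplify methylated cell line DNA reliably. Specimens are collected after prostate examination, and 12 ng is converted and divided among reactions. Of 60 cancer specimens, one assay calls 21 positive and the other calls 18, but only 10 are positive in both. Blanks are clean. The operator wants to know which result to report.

The usual response is to reoptimize or discard the weaker assay, which wrongly assumes that both received the same templates. Fragmentation and bisulfite treatment separate their targets, and scarce tumor copies drop out of each separately. Neither nesting nor prostate examination prevents this.

Check: Calculate how many specimens independent assays would detect together: 21 + 18 − (21 × 18)/60 = 32.7. Allow for shared shedding by retaining about 0.7 of the increase over the better assay: 21 + 0.7 × 11.7 ≈ 29. Here 21 + 18 − 10 = 29 are positive in either, so this much disagreement is compatible with two working assays. The factor is poorly established and differs among pairs.

Remedy: Report RASSF1 as one marker, positive if either assay amplifies, and keep the stronger signal. Apply the calculation to controls too, since false positives accumulate, and confirm that specificity remains acceptable.

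If doubt remains: Patchy methylation, strand effects and assay error can also cause disagreement. Rerun one assay on fresh aliquots. A similar gain in detections points toward sampling.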